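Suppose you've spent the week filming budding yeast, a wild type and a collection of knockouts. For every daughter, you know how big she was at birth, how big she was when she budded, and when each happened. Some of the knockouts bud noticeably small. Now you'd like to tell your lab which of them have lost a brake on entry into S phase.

You'll want to ask how much they grew. But picture two equally big newborns, one growing slowly. They bud at about the same moment, so the slow one buds smaller with her brakes intact. Delay her a little, and her size looks normal!

So count minutes. Group daughters by birth size, subtract wild-type median G1 time from the knockout's in each group, and average. A lost brake should push that below zero.

Trust this only for doublings of 86–124 minutes, and test it by slowing wild type with poorer carbon sources. We're assuming knockouts behave similarly.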